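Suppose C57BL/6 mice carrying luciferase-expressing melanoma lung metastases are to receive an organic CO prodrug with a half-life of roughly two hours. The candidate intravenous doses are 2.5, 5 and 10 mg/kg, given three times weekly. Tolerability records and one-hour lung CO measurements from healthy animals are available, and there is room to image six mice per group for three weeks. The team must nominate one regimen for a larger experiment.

Write a lung reading as M = B + A, where B is native CO and A is what remains from the injection. B is around 9 pmol/mg, with an SD near 1.5. With six mice per group, the difference in means has standard error 1.5×√(2/6), or about 0.9. Slow release and continuing clearance can keep A below that even at an active dose. Thus M cannot safely exclude a candidate.

Growth effects, however, accumulate. Exponential growth makes log light output linear in time, so

ln(signal) = a + b×day + c×T + d×day×T.

Set T to 1 for prodrug and 0 for its matched CO-depleted product. Effects of the leftover molecule then cancel, leaving d as the growth-rate change attributable to CO release. If d were −0.04, relative burden would fall to exp(−0.04×21), a little under half, in three weeks.

Fit weekly images using generalized estimating equations clustered by mouse. Nominate the lowest tolerated dose that meets a preset effect size with its upper 95% limit for d below zero. Compare schedules concurrently at equal weekly totals, and confirm histologically.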